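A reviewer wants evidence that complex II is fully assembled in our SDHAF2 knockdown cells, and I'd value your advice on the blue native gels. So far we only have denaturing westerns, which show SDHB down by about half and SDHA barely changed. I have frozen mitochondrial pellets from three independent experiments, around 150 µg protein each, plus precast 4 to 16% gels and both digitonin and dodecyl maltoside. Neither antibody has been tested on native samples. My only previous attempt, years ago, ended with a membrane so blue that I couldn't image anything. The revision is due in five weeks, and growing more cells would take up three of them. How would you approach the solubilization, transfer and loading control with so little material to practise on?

I'd use dodecyl maltoside, which gives a clean complex II band at roughly 130 to 140 kDa. Digitonin is mainly useful for supercomplexes. You have enough for a pilot and two proper runs, but start backup cells now, since three weeks still fits your deadline.

1. Thaw each pellet once on ice and divide it into 25 µg portions. Pilot with control material, loading 5 and 15 µg for each antibody.
2. Solubilize in 50 mM Bis-Tris, 750 mM aminocaproic acid, pH 7.0, with about 2 g detergent per g protein, which is 10 µL of 0.5% per portion. After 15 minutes on ice, spin at 20,000 g for 20 minutes at 4°C. Add glycerol to 5% and G-250 at a quarter of the detergent mass.
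3. Run cold, changing from 0.02% to 0.002% G-250 cathode buffer a third of the way down. Excess dye probably spoiled your earlier blot.
4. Soak the gel for 15 minutes in transfer buffer with 0.1% SDS to help expose epitopes, then wet transfer to PVDF at 30 V overnight in the cold.
5. Fix in 8% acetic acid, air dry, and mark the ladder. Rinse in methanol until the background clears, then in water before blocking. Use chemiluminescence, since residual Coomassie interferes with fluorescence.
6. Probe SDHB and SDHA on duplicate lanes, then ATP5A for complex V as the loading control. Keep a little extract for a denaturing VDAC blot too.

Expect less assembled complex, possibly with a faster SDHA species lacking SDHB. Both subunits comigrating with the control band would support assembly of what remains, so quantify that band across all three experiments.

If neither antibody works, run a lane through a second-dimension SDS gel, where both should. In-gel staining with succinate, phenazine methosulfate and nitro blue tetrazolium is an antibody-free alternative, but needs around 50 µg per lane.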